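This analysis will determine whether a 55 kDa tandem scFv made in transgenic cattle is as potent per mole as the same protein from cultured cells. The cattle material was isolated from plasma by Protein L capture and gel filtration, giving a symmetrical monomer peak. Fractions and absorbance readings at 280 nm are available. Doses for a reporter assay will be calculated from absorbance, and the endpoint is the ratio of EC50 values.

Dosing straight from absorbance is the natural first move, but it could understate potency. Protein L eluates can contain bovine IgG, albumin–product complexes and 50 kDa kappa chains, and the last coelute with monomer, inflating its apparent concentration.

We will pass the material over Protein G, which binds IgG, collect the Fc-free product in the flow-through and repeat gel filtration. Because evidence for this carryover is limited, pooling will depend on albumin blots and silver-stained nonreducing gels resolving 50 from 55 kDa. If kappa chains persist, we will include an antigen-negative control and dose by product-specific ELISA.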